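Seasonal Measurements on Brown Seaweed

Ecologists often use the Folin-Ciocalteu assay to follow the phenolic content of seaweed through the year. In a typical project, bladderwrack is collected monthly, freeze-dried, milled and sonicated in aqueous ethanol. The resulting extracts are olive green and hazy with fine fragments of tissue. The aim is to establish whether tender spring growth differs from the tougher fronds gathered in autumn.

Part of a hazy extract's reactive material can remain with its particles, even after sonication. The stage at which those particles are removed may therefore matter more than the equipment used. Early removal, whether by membrane or rapid centrifugation, can depress a Folin value by something like a quarter. If that fraction changes with the season, the apparent annual pattern changes too.

Accordingly, the extract is resuspended, sampled with its fine solids and allowed to react fully. The coloured mixture is then filtered through 0.22 μm Nylon 66 and read without delay at 760 nm. Standards and blanks follow the same route and schedule. Concentration, in equivalents of the chosen standard, is dilution factor × (blank-corrected absorbance − intercept) / slope.

The size of the effect in seaweed is uncertain. Spring and autumn extracts should each be split and clarified before or after reaction, with early clarification adopted only if the difference is negligible or dissolved material alone is of interest. Any extra response may include reductants other than phenolics.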